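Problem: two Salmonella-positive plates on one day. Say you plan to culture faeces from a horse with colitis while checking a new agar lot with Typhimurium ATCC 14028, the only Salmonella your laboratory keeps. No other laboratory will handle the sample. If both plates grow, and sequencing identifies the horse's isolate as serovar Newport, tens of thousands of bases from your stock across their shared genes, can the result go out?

Most people would first compare the isolate with their stock, and here that is enough. Trouble arises with identical or nearly identical genomes. In the ATCC 14028 lineage, isolates from animals and people without known laboratory links often match stocks, so a match needs handling history and independent reculture before anyone assigns a source.

This isolate belongs to another serovar and is tens of thousands of bases away, whereas ATCC 14028 stocks vary by only about 15 at most. It did not come from your control. Release the Salmonella Newport result as usual.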